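How can waiting longer give you less to see? Stimulate a mangabey's blood cells, and they promptly make interferon, secrete it and wind down. If you wait eight hours before blocking secretion to stain what's inside, much of it has already gone.

Or grow bacteria that make the brown pigment pyomelanin. Its precursor can peak at the first tinge of colour, then all but disappear, probably by oxidation, as the flask darkens. Test the darkest flask and you may pick the wrong pathway. The chemistry differs, but each signal has passed its peak. Now try this one.

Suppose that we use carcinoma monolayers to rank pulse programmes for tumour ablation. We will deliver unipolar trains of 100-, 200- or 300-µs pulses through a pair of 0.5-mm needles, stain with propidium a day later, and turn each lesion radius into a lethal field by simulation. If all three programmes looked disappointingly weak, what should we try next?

We too would be arriving long after the trigger, when the effect might be waning. Our perishable signal is the dead patch, which can contract, probably as its cells detach and the living move back. Its rim then sits closer to the needle, we calculate too high a lethal field, and perhaps discard a good programme.

So repeat with staining at 2–4 hours. Don't rush it to minutes, or you'll count cells that were going to reseal. Laboratories haven't all seen the same thing, so run additional wells out to a day and find your own maximum after resealing.

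And here is something timing won't fix. All three pulse lengths can load a slender cathode with bubbles, disturbing the field in no dependable direction. Widen it to about 1.2 mm, simulate the new pair, check your harshest train for gas, and measure at the thin anode.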